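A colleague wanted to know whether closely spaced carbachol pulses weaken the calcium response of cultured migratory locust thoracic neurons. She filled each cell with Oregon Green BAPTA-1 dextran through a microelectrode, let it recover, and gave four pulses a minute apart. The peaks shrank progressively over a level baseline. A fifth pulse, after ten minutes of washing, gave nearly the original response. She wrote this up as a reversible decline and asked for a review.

A hasty review would blame the shrinking peaks on the dye and send her back to repeat a sound experiment. That suspicion belongs to cultured locust neurons bulk-loaded with AM esters, several of which are rapidly moved into compartments and expelled. In that setting, one starts with Cal-520 AM and checks the signal with an ionophore.

Her indicator, however, was a dextran conjugate injected directly into the cytosol. It involves no ester loading, and its bulk resists both sequestration and extrusion. The level baseline agrees with this, and washing could not have brought back lost dye.

She should keep her indicator and finish the usual analysis. She should subtract background from each frame, take F₀ from the period before stimulation, and calculate ΔF/F = (F − F₀)/F₀. Each amplitude is the peak minus the value just before that pulse, and dividing it by the first amplitude lets her compare decline and recovery across cells. Her conclusion stands. The decline is reversible and consistent with desensitization, although imaging alone does not identify which step in the response adapts.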